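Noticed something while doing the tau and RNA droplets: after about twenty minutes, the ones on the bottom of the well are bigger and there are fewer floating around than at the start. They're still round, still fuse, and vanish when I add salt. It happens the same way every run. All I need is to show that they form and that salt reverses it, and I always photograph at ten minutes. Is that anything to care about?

No, that's normal. Droplets are denser than the surrounding buffer, so they settle and merge, leaving bigger ones on the bottom and fewer in suspension. Staying round, fusing and dissolving in salt is just what liquid tau and RNA droplets should do.

Keep photographing at ten minutes, at the same focal height each time. For the salt figure, include a matched well given the same volume of ordinary buffer, which shows that the salt dissolved them rather than the dilution or mixing.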